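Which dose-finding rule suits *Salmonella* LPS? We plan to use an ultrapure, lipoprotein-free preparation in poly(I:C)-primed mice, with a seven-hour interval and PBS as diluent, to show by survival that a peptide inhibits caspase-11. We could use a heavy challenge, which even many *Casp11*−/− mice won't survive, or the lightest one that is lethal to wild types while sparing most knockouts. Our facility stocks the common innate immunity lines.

Most people would ask about contaminants that stimulate TLR2, but a lipoprotein-free preparation takes care of that. I would look at the fact that one stimulus feeds two sensors, while your calibration examines only one. Showing that a response vanishes without the first sensor leaves open that it also vanishes without the second. Wherever both are required, inhibitors of either will pass the test.

Your unexamined sensor is TLR4. With the light challenge, a peptide that merely antagonises it might protect as well as deleting caspase-11, and you would have a very persuasive false positive.

With *E. coli* O111:B4 LPS, poly(I:C) priming is not enough to take TLR4 out of the lethal response. That also takes a high dose, around 25 mg/kg, although the estimate comes from a single colony. Some 70–80% of *Casp11*−/− mice then succumb too. I would suspect the same trade-off with your material, but its threshold has to be measured.

So lean towards the heavy challenge, and let primed *Tlr4*−/− mice define it. Pilot them beside wild-type and *Casp11*−/− mice, watching beyond two days so that slow deaths aren't counted as survival. Pick the lowest dose that reliably takes them to humane endpoints. If *Casp11*−/− mice have no advantage there, use another readout. If they have even a modest one, keep that dose and test peptide against vehicle in wild-type and *Tlr4*−/− mice.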